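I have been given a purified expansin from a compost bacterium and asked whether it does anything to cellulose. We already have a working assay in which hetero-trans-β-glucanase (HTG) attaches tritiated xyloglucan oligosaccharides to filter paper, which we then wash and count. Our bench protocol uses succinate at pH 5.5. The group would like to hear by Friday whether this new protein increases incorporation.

A negative at pH 5.5 would tell me little. Although HTG works best there, the bacterial expansin EXLX1 barely stimulates it, helping most at 4.5 and moderately at 6–6.8. My protein may differ, so I will test all four values in triplicate. After subtracting inactive-HTG blanks, I will divide counts with expansin by counts with buffer and take the pH with the largest reproducible ratio, provided counts are well above background. Every tube gets 0.33 mg/ml bovine serum albumin, because otherwise any protein might help merely by keeping HTG from sticking to the paper.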